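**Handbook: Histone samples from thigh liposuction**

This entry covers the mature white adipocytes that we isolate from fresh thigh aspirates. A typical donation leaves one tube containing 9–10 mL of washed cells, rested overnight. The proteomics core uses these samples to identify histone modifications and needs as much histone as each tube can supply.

Oil fills these cells, leaving little cytoplasm. Omit nuclear isolation, which can forfeit over half your yield.

1. Homogenize drained cells in 0.33 M H₂SO₄, which dissolves histones and precipitates most contaminants.
2. Spin (250 × g, 10 minutes) to float the oil, and remove it.
3. Rotate pellet and aqueous layer together (2 hours, 4°C), since either may carry histones.
4. Clear debris (100,000 × g, 60 minutes, 4°C), then concentrate the soluble protein with 25% trichloroacetic acid.
5. Immunoblot input and extract at equal cell equivalents, because supporting evidence remains sparse.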